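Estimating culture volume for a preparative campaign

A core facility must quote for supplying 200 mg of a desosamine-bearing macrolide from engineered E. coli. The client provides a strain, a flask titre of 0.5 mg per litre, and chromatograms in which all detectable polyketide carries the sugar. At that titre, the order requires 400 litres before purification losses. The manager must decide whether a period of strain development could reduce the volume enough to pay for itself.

A hasty quote would allow only for small synthase gains and might overstate the volume tenfold. Fully glycosylated product can conceal output lost on adding the sugar pathway. Before pricing, divide molar glycoside plus aglycone by the molar aglycone of a matched strain without sugar genes. If the quotient is far below one, budget for deleting the precursor-consuming genes rmlC, wecDE and vioAB where present, leaving rmlA and rmlB intact. Its reciprocal indicates headroom only. Experience is limited and comes from flasks, so base the final volume on the rebuilt strain's measured pilot titre.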